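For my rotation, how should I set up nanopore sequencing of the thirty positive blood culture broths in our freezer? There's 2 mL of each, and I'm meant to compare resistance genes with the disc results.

I'd subculture the broths and sequence the isolates. That matches what the discs tested and avoids both human DNA and SPS, the bottle anticoagulant that inhibits library enzymes. First check with your supervisor whether the project requires direct sequencing, and whether the original isolates were saved, since those would be better still.

Scrape a little from each frozen tube without thawing it and streak onto blood agar, adding MacConkey or chocolate agar as the recorded organism requires. Work in a safety cabinet at your lab's approved containment level. Confirm identities, treat different colony types separately and make glycerol stocks. Keep passages few, because resistance plasmids can be lost.

Extract with a genomic DNA kit, adding lysozyme for Gram-positives or lysostaphin for staphylococci. Aim for at least 20 ng/µL by Qubit, a 260/280 near 1.8 and a 260/230 around 2.0. Use the V14 rapid barcoding kit, which recovers small plasmids well, with about 200 ng per sample on R10.4.1 flow cells. Take six through first, then run the remaining 24 on a second cell, including a blank and a known strain if you have spare barcodes. Check each cell before loading and run for up to 72 hours, aiming for 50x, or about 250 Mb per 5 Mb genome.

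Basecall with the super accuracy model, assemble with Flye, polish with Medaka and run AMRFinderPlus with the organism option to include known point mutations. ResFinder gives handy predictions by drug. Score each isolate and drug against one breakpoint version, counting missed resistance and falsely predicted resistance separately. Repeat the discs on disagreements, and expect some from porin loss, efflux or AmpC expression.

For broths that won't grow, or if direct sequencing is the point, extract 0.5 to 1 mL of untreated broth with a kit such as QIAamp BiOstic Bacteremia and run six to ten per cell. If the 260/230 is below 2.2, clean with 1.8x AMPure XP beads, and pool only clean extracts to protect the pores. Skip host depletion and remove human reads computationally, since positive broths are usually mostly microbial DNA already. Freezing also damages bacteria, so a DNase step would digest their DNA too.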